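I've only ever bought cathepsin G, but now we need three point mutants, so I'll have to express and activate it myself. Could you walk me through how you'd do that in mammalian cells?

I'd secrete it from Expi293 cells as an inactive precursor and activate it after purification, making wild type alongside.

- Use a signal peptide, His tag and enteropeptidase site directly before the mature N-terminal isoleucine, replacing the native activation dipeptide. Any leftover residues prevent activity.
- Transfect 50 to 100 mL at 1 µg DNA per mL and harvest on day four or five.
- Purify on nickel in 0.5 M NaCl, since cathepsin G is very sticky. If yield is poor, wash the cells with high salt.
- Exchange into Tris at pH 7.5 with 150 mM NaCl and 2 mM calcium, then titrate enteropeptidase overnight at room temperature.
- Clean up on heparin and freeze near pH 5.5.

Compare wild type with your commercial enzyme, and confirm each mutant's cleavage before interpreting low activity.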